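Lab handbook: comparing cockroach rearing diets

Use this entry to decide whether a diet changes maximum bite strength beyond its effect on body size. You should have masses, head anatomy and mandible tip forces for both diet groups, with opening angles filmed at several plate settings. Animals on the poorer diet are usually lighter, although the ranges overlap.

The usual approach corrects everyone with one force-angle curve, which can tilt the size slope the wrong way and fake a diet effect. Small animals may open wider yet be nearer their own best angle.

1. Fit that angle per size class, because it may change with growth.
2. Regress it on mass, then repeat without sparse classes, because evidence for such shifts is still thin. Pool only if supported.
3. Divide each force by its size-specific fraction of maximum, so all values represent peaks.
4. Regress log peak force on log mass and diet to separate their effects.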